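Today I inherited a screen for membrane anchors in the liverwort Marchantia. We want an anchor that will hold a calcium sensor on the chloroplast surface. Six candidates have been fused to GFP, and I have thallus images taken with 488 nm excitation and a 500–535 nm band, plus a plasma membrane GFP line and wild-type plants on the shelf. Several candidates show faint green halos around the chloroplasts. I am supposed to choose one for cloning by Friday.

Picking the neatest halo could leave me with an anchor that does nothing. Chloroplasts can produce their own green outline in this band, however far away chlorophyll's main peak lies. I need to identify the emitter before ranking anything.

I will image wild-type thalli with matching power, gain and display. The artifact is only thinly documented, so I cannot assume its strength in liverwort.

My decision will rest mainly on green-channel lifetime imaging. The plasma membrane line supplies my GFP reference, probably 2–3 ns, and chloroplast interiors supply the background, probably shorter. I will compare every halo with both. Should the lifetime system be unavailable, I can unmix spectra using that line and wild-type chloroplasts.

Then I will scan wavelengths for better contrast, beginning around 482 nm excitation and 525–542 nm detection. A halo counts as background if it fades away while reference GFP stays bright, or if it lacks GFP's lifetime. Only candidates that pass will go on to marker comparisons to confirm the envelope, and cloning can wait for that.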